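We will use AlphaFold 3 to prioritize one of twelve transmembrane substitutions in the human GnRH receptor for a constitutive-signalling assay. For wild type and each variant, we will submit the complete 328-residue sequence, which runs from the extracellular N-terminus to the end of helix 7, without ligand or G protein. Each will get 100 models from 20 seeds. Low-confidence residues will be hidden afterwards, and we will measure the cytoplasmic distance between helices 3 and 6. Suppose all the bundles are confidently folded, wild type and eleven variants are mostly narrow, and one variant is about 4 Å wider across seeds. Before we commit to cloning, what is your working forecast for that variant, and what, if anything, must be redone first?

The input is the whole receptor without a membrane or partner, so every residue has to be placed somewhere. Hiding low-confidence residues afterwards does not undo their influence on the bundle. I therefore wonder whether a flexible segment could occupy the empty G protein cavity, prop helix 6 outward, and then vanish from view.

A long C-terminal tail would be the obvious candidate, but this receptor ends at helix 7 and has none. The N-terminus starts on the opposite face and would have to wrap along the entire bundle, so it is much more likely to settle over the extracellular pocket. The third intracellular loop is nearby, but it is tethered at both ends and belongs to the machinery being measured. I see no good reason to trim and rerun.

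The models then become distances. Confident bundles argue against gross misprediction, and a 4 Å shift across twenty seeds is unlikely to be sampling luck. The narrow wild type and eleven narrow variants also argue against a general preference for open receptors. Still, all seeds share one trained network, so their agreement does not measure the energy of activation.

In cells, the variant must fold, leave the endoplasmic reticulum, reach the surface and engage Gq. The human GnRH receptor traffics inefficiently and has very little basal activity. A substitution that loosens its packing could look open in a model yet produce a retained protein, or a surface receptor that still needs agonist. Those outcomes together seem likelier to me than spontaneous signalling, and more predictions would not separate them.

My working forecast is that this variant will show no clear constitutive signalling, although it remains the best bet of the twelve. I would redo nothing, clone it, and compare basal inositol phosphate accumulation with wild type and empty vector, measuring surface expression alongside so that a negative is interpretable. I am quite confident that the modelling can stand, and moderately confident in the forecast.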